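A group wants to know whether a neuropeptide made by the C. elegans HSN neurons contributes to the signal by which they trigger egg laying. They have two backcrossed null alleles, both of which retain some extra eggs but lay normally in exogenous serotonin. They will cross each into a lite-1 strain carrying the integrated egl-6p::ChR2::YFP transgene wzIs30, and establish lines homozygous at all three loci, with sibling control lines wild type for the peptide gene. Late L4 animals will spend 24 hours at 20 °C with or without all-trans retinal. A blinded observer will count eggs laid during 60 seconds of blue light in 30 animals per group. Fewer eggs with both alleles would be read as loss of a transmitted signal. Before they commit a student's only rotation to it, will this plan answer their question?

Normal laying in serotonin tells me that the mutants' vulval muscles can contract and pass eggs. Their extra retained eggs mean that a weak light response would not reflect an empty uterus. Two backcrossed alleles make a stray mutation unlikely, while lite-1 and the animals raised without retinal take care of responses to blue light itself. Serotonin released by the HSNs could mask a peptide's contribution, so an unchanged count would be inconclusive, but the egg retention gives me some reason to expect a difference.

To read fewer eggs as a missing signal, though, I need the light to be acting on comparable neurons in every line. What shows that the HSNs are intact? Exogenous serotonin bypasses them, so a worm with misrouted or absent HSNs could also retain eggs and respond normally to the drug. Both alleles would share any developmental effect of losing the peptide. The transgene is untested here too. An integrated array carries many copies of a promoter and overproduces a membrane protein, and making it homozygous doubles that load in cells that must migrate and form synapses at the vulva.

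Sibling controls carry the same load, which helps if its effect is equal across genotypes. Even then, damaged HSNs would add nonresponders and blur a comparison of thirty animals. If the mutants were more susceptible, both alleles would give fewer eggs, only with retinal, and the group would mistake a wiring defect for lost transmission. Nothing in the egg counts would expose that error, although the YFP already in these cells could.

I think the plan can answer the question, and I cannot tell from these facts whether the neurons are abnormal. I would commit the rotation with one addition: score HSN position, vulval innervation and YFP brightness blind, starting with the parent strain now and each line as it emerges. If defects appear, I would assay cross progeny carrying one copy of the transgene, provided their HSNs look normal.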